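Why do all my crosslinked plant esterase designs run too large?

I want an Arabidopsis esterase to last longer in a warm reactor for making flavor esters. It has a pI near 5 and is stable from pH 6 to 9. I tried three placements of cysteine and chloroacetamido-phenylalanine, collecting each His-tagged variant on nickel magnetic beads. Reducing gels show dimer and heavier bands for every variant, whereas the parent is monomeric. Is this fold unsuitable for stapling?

You cannot tell until you try it untagged. With this electrophile, a His tag plus nickel purification can leave even well-positioned designs partly oligomerized. That is known only from limited myoglobin work, and the cause is unsettled, so compare both routes for your enzyme.

Delete the tag from the gene, because protease removal could come after the damage. Your protein is acidic, so replace the cation exchanger used for myoglobin with an anion exchanger. Try Q Sepharose in low-salt Bis-Tris at pH 6.5, where the enzyme should bind and thiol reactions should be fairly slow. Elute with a salt gradient and screen fractions for amber-truncated chains. Concentrate the full-length protein, give it a night near pH 8.5 to finish stapling, and exchange into neutral buffer.

Now run it beside the tagged version and the parent. Mostly monomer with a 36 Da loss from the unreacted mass means that the placement works, and gel filtration can clear residual dimer. Check melting temperature and esterase activity before committing it to the reactor.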